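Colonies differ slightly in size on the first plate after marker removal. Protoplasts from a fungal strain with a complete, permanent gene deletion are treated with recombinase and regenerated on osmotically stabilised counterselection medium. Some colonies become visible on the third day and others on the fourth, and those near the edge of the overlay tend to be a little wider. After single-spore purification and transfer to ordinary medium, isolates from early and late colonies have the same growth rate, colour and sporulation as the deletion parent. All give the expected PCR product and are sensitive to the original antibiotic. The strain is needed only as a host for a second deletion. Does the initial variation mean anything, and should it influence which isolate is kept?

No, the variation is ordinary for a regeneration plate and should not affect the choice. Protoplasts differ in size, number of nuclei and how quickly they rebuild a wall, so a day's spread in appearance is expected. Colonies near the edge often have less competition or a thinner overlay to grow through. The meaningful comparison is the one after purification, where early and late isolates both match the parent.

Keep any isolate that sporulates well, and freeze it along with one independent backup. The expected PCR product and antibiotic sensitivity are sufficient to go ahead with the second deletion, using the same marker again. When transforming, include a no-DNA plate to confirm that selection holds on the stabilised medium, since osmotic stabilisers can weaken some antibiotics.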